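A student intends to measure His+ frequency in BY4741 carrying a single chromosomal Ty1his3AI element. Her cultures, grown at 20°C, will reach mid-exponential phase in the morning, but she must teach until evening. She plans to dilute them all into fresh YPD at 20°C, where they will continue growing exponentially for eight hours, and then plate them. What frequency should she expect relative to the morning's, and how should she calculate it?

Start with what the plates count. If a culture volume V gives H colonies without histidine, the His+ concentration is H/V. If a volume v of a D-fold dilution gives C colonies on YPD, the viable concentration is CD/v. The frequency is therefore f = Hv/(VCD). The morning dilution reduces both concentrations equally, so it cancels.

What remains is whether the intervening growth changes f. Growth history does matter when cultures enter stationary phase, where apparent rates can be some sixfold lower, or when stationary cells are regrown overnight at 30°C, which can lower f in density-fractionated samples. In those cases, she could not treat f as a preserved record of earlier events.

Her cells, however, remain exponential at 20°C throughout. In this background, eight more hours of such growth in fresh YPD leaves the frequency essentially unchanged. She should expect the morning's value within ordinary sampling scatter. She can go ahead with evening plating, use the formula without correction, and note the phase and total doublings with her result.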